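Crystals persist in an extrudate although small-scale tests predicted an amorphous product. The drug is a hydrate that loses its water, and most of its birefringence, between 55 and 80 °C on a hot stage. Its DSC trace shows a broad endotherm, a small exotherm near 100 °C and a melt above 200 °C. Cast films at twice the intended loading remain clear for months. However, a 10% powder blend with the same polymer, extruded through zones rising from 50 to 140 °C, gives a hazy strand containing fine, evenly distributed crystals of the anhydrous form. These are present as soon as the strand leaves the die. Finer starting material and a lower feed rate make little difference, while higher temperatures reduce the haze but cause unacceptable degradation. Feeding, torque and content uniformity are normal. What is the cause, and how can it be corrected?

The drug is most likely crystallizing inside the extruder. Dehydration leaves a largely amorphous solid, explaining the lost birefringence, which crystallizes near 100 °C, explaining the exotherm. The gradual ramp lets this happen before the polymer is fluid enough to dissolve it, and the resulting high-melting anhydrate dissolves very slowly at 140 °C. The clear films argue against poor miscibility, and finer feed cannot help much because the crystals form afresh.

To confirm, heat the blend on a hot stage using your ramp, and hold a second sample at 75 to 80 °C. Look for birefringence returning near 100 °C in the first, and time how long it stays away in the second. XRD of samples from a stopped screw will locate the conversion.

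Correct it by mixing the drug in while it is still disordered. Melt the polymer first, cool it to about 75 to 80 °C and side-feed the hydrate directly before an intensive kneading section. Keep the remaining path short and below the exotherm, measuring the melt itself, which can run hotter than the barrel. You will probably need a plasticizer, fed with the polymer, to keep torque acceptable. Do not count on the little water released to do that job. Keep the drug fully hydrated, since pre-drying may seed the anhydrate, and vent after mixing. The window varies by drug, so check the strand by polarized microscopy and measure residual water.

If crystallization still wins, knead harder or lower the loading before adding heat. If the cooled melt is too stiff, try side-feeding at 130 to 140 °C, though mixing must then outrun crystallization. Without a side feeder, a less reliable option is to keep the throat cool, raise the following zones straight to working temperature and move the kneading upstream. The fallback is to spray-dry drug and polymer together.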